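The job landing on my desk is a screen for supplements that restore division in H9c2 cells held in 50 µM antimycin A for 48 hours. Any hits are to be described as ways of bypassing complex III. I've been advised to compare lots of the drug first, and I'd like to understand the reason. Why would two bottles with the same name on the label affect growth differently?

The cause is unsettled, but the effect is real: under these conditions, some lots arrest H9c2 cells and others leave proliferation largely intact. Antimycin A is a mixture of related compounds made by bacteria, so the candidates are differences in complex III potency, off-target activity and bacterial contaminants.

That matters for my hits. If the arrest comes from something other than complex III inhibition, I'll be finding supplements that counter that other thing. Repeating the screen from one vial won't tell me. Nor will peroxiredoxin hyperoxidation, which rises similarly with arresting and tolerated material.

I need several suppliers' lots tested together in one serum batch, with four wells each at 50 µM, alongside DMSO and 10 µM rotenone. I'll count nuclei and measure BrdU incorporation at 24 and 48 hours. Should they disagree, my first attempt at an explanation will be oxygen consumption titrations and myxothiazol, without presuming that the majority is right.

I'll schedule that comparison ahead of the screen and report it lot by lot before calling anything a complex III bypass.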